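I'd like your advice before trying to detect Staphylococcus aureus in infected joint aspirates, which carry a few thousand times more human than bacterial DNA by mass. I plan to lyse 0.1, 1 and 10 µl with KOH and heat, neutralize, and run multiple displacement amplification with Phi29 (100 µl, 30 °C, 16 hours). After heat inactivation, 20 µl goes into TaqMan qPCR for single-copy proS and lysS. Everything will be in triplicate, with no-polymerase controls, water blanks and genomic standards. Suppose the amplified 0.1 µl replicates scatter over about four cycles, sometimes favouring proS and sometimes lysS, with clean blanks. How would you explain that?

What catches my eye is that the favoured gene switches. Both are single-copy genes on one chromosome, so they start at about equal abundance. A poorer primer set or a hard-to-amplify region would put the same gene behind every time. Switching points to chance events in each tube.

Could all that human DNA be responsible, by using up polymerase and nucleotides? It will take nearly all of the yield, but random primers copy both genomes roughly in proportion. If the reaction makes a few tens of micrograms, one part in a few thousand is roughly 10 ng, or a few million staphylococcal genomes. That is ample for qPCR, and you are indeed detecting both genes. Competition also bears on the two loci alike, and the human-to-bacterial ratio is the same at all three volumes, so it doesn't explain the switching.

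I'd put this down to stochastic amplification from a small number of usable templates. Your 0.1 µl may contain few bacteria, staphylococci come in clumps, and brief alkaline lysis opens only some of them. Tubes therefore start with different amounts of accessible DNA, which shifts both genes together. Then whichever region Phi29 happens to prime first gets a head start that branching amplification magnifies, which shifts the genes independently. Together, these can readily give four cycles, or about a sixteenfold range. The clean blanks argue against reagent contamination.

Your design already tests this explanation. The 1 and 10 µl replicates should be tighter, with proS and lysS closer together, and the no-polymerase controls will give a rough idea of the starting copy number. I'd count the 0.1 µl samples as positive for S. aureus, but I wouldn't calculate bacterial load from them. For routine detection, use the largest volume that amplifies without inhibition, and keep both targets.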